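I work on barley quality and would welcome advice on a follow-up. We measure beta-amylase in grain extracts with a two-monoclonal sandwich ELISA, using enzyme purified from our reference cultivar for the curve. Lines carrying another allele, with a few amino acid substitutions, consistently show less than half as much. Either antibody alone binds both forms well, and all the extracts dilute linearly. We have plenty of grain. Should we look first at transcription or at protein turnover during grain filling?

Both experiments assume that the grain contains less enzyme, which has not yet been established. An antibody pair can respond severalfold differently to two allelic proteins that each antibody recognizes well. One possible reason is that capture shifts the structure around the other epitope. Whether this happens with your enzyme is unknown, and linearity cannot tell you, since a uniform under-reading is also linear.

1. Isolate each form from homozygous grain by the same procedure, and determine its concentration independently by A280. These matched standards matter most.
2. Dilute both in enzyme-depleted grain extract on a single plate. Fit four-parameter logistic curves and inspect their parallelism.
3. Work out r = result against the reference enzyme / known concentration.
4. Quantify every line with the standard for its allele. Convert archived values as value / r only if r does not drift with dilution.
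5. Verify recovery of about five spike levels across several days.

If isolation proves impractical, compare the lines by mass spectrometry of shared peptides. Pursue transcription or turnover only if the deficit persists.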